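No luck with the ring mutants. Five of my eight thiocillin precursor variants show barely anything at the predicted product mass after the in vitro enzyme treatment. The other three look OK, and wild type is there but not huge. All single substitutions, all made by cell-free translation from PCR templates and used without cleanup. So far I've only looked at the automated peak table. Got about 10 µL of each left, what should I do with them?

Freeze them for now and open the raw data. My best bet is that the variants stalled partway through maturation, but with a modest wild-type signal, the software could also be missing small product peaks.

Using wild type as your guide, extract ion chromatograms across plausible charge states and sodium adducts, checking that each prediction allows for any modification site gained or lost. Include at least one water either side of each product mass.

- Intermediates point to stalled processing. Search for multiply charged, leader-bearing species with losses of 20.03 Da per thiazole and 18.01 Da per dehydration. If present, treat 3 µL with fresh enzymes and cofactors overnight.
- Weak product peaks with the right isotope pattern call for better detection. Mix 3 µL with an equal volume of methanol, spin, and run a targeted method alongside wild type.
- Macrocycles 18.01 Da light or heavy suggest an extra or missed dehydration, which MS/MS can locate. Ring closure may compete with dehydration, though that's uncertain for thiocillin. In fresh reactions, compare adding everything together with making thiazoles first and adding the macrocyclase during or after dehydration.
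- Finding no related species suggests poor translation or recovery. Check the PCR templates on a gel, verify their sequences, and analyze fresh translations before adding enzymes.

Look for released leader too, since it can reveal cyclization even when the product ionizes poorly.

If nothing is conclusive, repeat at three to five times the scale with wild-type and no-enzyme controls. A variant that translates well but repeatedly stalls is probably a poor substrate, so try a more conservative substitution there.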